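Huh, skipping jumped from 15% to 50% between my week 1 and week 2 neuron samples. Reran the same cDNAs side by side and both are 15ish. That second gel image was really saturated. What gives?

The jump was almost certainly an imaging artefact, and both samples are about 15% skipped. Once the strong full-length band saturates, its measured intensity stops rising while the weaker skipped band keeps gaining, which inflates the apparent skipping. Your side-by-side rerun is the result to trust, provided that image was unsaturated.

- Drop the 50% value, or requantify that gel from a shorter exposure if you saved one.
- Turn on the saturation warning, expose for the brightest band and measure from the raw file.
- Run samples you want to compare in the same PCR and on the same gel.
- Divide each band's intensity by its length for molar percentages, since longer products bind more dye.

There's no need to repeat the treatment. Skipping simply held steady from week 1 to week 2.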